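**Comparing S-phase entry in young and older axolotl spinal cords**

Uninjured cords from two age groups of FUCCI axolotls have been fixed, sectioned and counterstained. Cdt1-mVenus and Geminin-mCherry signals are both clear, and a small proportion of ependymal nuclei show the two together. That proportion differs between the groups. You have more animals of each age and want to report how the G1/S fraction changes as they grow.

**Main action.** Label fresh animals with EdU for longer than G2 plus M, ending at fixation. Count EdU-negative double-positive nuclei as G1/S and EdU-positive ones as G2/M.

**Cause.** The axolotl Cdt1 probe reappears ahead of division, giving a second period of overlap from G2/M through mitosis. Calling all overlap G1/S therefore overcounts it. A brief pulse does not help, because neither group is making much DNA. A long one catches today's G2/M cells while they were still in S phase.

**Procedure.**

1. Allow about 9 hours for G2 plus M in spinal cord, and start somewhat above that. Keep labeling too short for labeled daughters to reach G1/S.
2. Record nuclei with condensed chromatin as mitotic.
3. Classify the remainder as G0/G1 (mVenus only), S/G2 (mCherry only), transition (both) or unassigned (neither).
4. Confirm at each age that mitoses and most mCherry-only nuclei contain EdU, while mVenus-only nuclei essentially lack it.
5. Calculate G1/S fraction = double-positive fraction × EdU-negative share of double positives.

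**If problems remain.**

- If mitoses lack EdU, extend the pulse.
- If many mVenus-only nuclei contain EdU, reduce it.
- If colorless ependymal nuclei are common, investigate silencing or signal loss.
- If the tissue received no EdU, report its double positives as "G1/S or G2/M."

**Limits.** Double positives in the early peak after amputation are almost all G1/S, but the split is poorly known in uninjured cord, so measure it at both ages. One fraction cannot establish proliferation rate or synchrony. Evidence for synchrony requires a time course in which a passing peak accompanies falling G0/G1 and precedes rising S/G2 and mitosis.

Experience differs among laboratories, and the second overlap may not appear everywhere. Verify it by tracking live cells from your line through one complete cycle.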